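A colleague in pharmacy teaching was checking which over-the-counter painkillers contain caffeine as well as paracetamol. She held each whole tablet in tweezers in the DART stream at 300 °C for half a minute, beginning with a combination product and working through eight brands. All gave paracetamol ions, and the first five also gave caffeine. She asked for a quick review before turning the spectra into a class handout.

The caffeine assignments need repeating. Bare tablets, like dried leaves, can shed into the inlet despite looking intact. The resulting carryover can rival a real sample signal, so the first product might account for the next four positives. Without blanks, she cannot tell.

She should inspect the interface, clean it if necessary and rerun fresh tablets inside filter paper, which traps particles while releasing desorbed drugs. Wearing gloves, she should fold a 7 cm cellulose disc in half twice, seat a tablet in the tip and clamp the cone closed without staples or adhesive. The tip belongs on the gas axis at a fixed height, with the holder outside the flow and the source 3 cm from the inlet.

Reasonable initial settings are positive mode, helium at 3 L/min, 300 °C and a 350 V grid for 30 seconds. Minor ions may fall to roughly a third of their bare signal-to-noise, so a known caffeine product should first exceed 3 in triplicate. Empty cones between brands will show whether anything lingers.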